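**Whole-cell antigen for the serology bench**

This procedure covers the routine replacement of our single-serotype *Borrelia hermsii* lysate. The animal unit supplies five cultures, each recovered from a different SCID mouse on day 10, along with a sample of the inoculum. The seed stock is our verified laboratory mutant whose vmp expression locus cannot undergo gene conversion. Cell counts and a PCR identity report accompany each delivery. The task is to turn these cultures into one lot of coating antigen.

With wild-type *B. hermsii*, this schedule would be a poor choice. Spontaneous gene conversion continues in mice lacking antibodies, and most cultures contain both founder and switched cells by day 10. That work needs separate typing of each culture and an earlier harvest chosen by a pilot, since the case for day 3 rests on immunocompetent mice.

Our seed stock lacks the process that produces those mixtures. Keep the day-10 harvest and prepare the lot in the ordinary way.

1. Match the tube labels and identity report to the seed stock record. This catches delivery errors before any material is combined.
2. Examine each culture by dark-field microscopy under the laboratory's approved containment. Discard any that are contaminated or badly deteriorated, because foreign or degraded proteins can alter the assay signal.
3. Pool the acceptable cultures. One large lot keeps the antigen consistent between plates, and there is no need to sequence amplicon clones first.
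4. Pellet and wash the cells according to the standard bench procedure. Washing removes serum proteins from the medium that would otherwise compete for space on the plate.
5. Inactivate and lyse the cells by the validated local method, so that the antigen is uniform and safe to use at the serology bench.
6. Measure total protein and confirm the expected Vmp by immunoblot. These checks establish how much material is present and whether the antigen survived preparation.
7. Titrate the new lot beside the outgoing one, using positive and negative control sera. Choose a coating concentration that gives comparable readings, so that results remain interpretable across lots.
8. Freeze single-use aliquots to avoid repeated thawing. Record the strain on the lot sheet, because the suitability of this schedule depends on it.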